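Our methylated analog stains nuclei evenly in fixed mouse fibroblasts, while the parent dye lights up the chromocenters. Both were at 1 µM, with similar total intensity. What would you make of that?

My best bet is that methylation has weakened the dye's preference for AT-rich DNA. Mouse chromocenters are packed with AT-rich major satellite repeats, so AT-selective dyes make them stand out. A methyl group could disrupt a hydrogen bond or the fit in the minor groove, leaving a dye that still binds and fluoresces but discriminates less. Similar total intensity doesn't establish similar affinity, since brightness per bound molecule may have changed too.

Chromocenters are also dense, though, so even a sequence-neutral DNA stain usually shows them somewhat. If the nuclei are truly flat, consider binding to RNA or protein, particularly if there is nucleolar or cytoplasmic signal. Another possibility is that 1 µM is too much for the analog, filling weaker sites or self-quenching where it is most concentrated.

I'd first check for saturated pixels, then stain with both dyes at 10 nM, 100 nM and 1 µM, using the same fixation, washes and confocal settings. Compare the ratio of chromocenter to nucleoplasm intensity across a few dozen nuclei. If the spots return at lower concentration, the analog retains some selectivity and you can simply use less. In the same experiment, treat separate coverslips with RNase A (100 µg/mL for 30 minutes at 37 °C) or DNase I. Chromocenters emerging after RNase point to RNA masking them, while signal surviving a DNase digestion that removes the parent's staining points to something other than DNA. Locate the chromocenters with H3K9me3 staining if needed, because DAPI could compete for the same sites.

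To test the selectivity directly, titrate both dyes with AT-rich, mixed and GC-rich duplexes and compare affinity and brightness at saturation. That separates a change in where the dye binds from a change in where it glows. Look for a reversed ranking too: if methylation altered a group that both favored AT and kept the dye off GC sites, the analog might now prefer GC-containing DNA. That's less likely, but it could offset the chromocenters' density and also give even staining. If the analog proves DNA-specific with little sequence bias, it could be useful for measuring DNA content, while the parent remains your better heterochromatin marker.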